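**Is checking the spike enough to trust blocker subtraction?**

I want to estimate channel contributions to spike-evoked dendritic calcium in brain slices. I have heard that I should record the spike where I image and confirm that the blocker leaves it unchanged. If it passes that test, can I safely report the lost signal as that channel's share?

Yes, as an approximate share, provided the blocker is selective and calcium falls. The other channels then see the same voltage. Compare both height and width, before and after each drug, against vehicle.

Some blockers fail this test. In mouse layer-5 proximal apical dendrites, N-type block gives a wider spike and more calcium, while ML218 plus NNC 55-0396 gives a smaller spike and less. Outcomes differ across labs, so test your own site. Report shares for the blockers that pass and drug-sensitive fractions for the others.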